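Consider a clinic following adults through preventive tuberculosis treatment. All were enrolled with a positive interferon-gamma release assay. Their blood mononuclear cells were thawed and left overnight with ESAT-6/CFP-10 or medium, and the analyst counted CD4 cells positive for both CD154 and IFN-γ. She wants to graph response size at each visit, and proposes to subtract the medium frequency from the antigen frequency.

Is subtraction enough? It can mislead when CD154 alone decides who is sensitised, because overnight non-specific expression can make uninfected people look positive. Reports on that differ, so anyone using CD154 that way should check it in known negative and positive donors.

But look at her gate. Every counted cell also makes IFN-γ, and sensitisation was established at enrolment. She is measuring the size of a cytokine response, so she should go ahead. She subtracts medium from antigen at each visit, keeps the small and negative values, and plots each person's course.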